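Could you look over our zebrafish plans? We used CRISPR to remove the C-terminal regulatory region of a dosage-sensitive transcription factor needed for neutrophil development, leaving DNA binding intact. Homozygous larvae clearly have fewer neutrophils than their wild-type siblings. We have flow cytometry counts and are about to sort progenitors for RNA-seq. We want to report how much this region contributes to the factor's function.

Start crossing deletion (Δ) carriers to null carriers now. If the region restrains its own gene, homozygotes may make two to three times the normal protein, softening even an obvious defect.

Before sequencing, stain stage-matched progenitors with an antibody against a retained region. From geometric mean fluorescence, calculate R = (mutant − null)/(wild type − null) for Δ/Δ and Δ/−. Compare whichever is nearer one with wild type, and count neutrophils in both, alongside +/− controls. This precaution rests on one mouse factor, so let the staining decide for your fish.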